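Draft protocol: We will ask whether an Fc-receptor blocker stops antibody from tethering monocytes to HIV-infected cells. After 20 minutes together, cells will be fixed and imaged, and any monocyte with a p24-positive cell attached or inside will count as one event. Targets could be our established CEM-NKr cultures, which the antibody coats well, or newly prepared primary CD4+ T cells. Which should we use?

Comments: Offering a phagocyte something larger than itself matters when the score depends on getting it inside. Infected CEM-NKr cells can escape uptake by monocytes, probably through size. Reports conflict, so an engulfment study should start with primary targets and check the line against them.

Your monocytes may well fail to swallow the line too. However, a target stuck outside earns the same score as an ingested one, so that failure cannot change your answer about tethering.

1. Use the established CEM-NKr cultures.
2. Coat them with test or irrelevant antibody for 30 minutes at 37°C.
3. Add monocytes with or without blocker, and fix at 20 minutes.
4. Compare event frequencies, and report them as binding.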